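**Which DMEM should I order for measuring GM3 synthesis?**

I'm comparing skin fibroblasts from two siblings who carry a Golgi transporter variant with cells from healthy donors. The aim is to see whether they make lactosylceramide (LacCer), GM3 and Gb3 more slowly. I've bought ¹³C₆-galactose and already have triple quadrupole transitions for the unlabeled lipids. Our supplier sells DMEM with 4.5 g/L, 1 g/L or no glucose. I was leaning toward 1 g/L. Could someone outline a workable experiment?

**Best answer**

Order the 4.5 g/L bottle, which is 25 mM. The 1 g/L version looks like a sensible balance between feeding the cells and diluting the label, but it reportedly gives much poorer labeling, just as glucose-free medium does.

The mechanism hasn't been established. Galactose enters by its own pathway, so glucose may compete less than you'd think, while cells short of glucose probably make less lipid altogether.

Put roughly 100,000 cells in each well of a 12-well plate, and include several donors, because normal synthesis rates vary. On the following day, replace the medium with fresh high-glucose growth medium plus 2.5 mM labeled galactose. Don't starve the cells first. Stop wells from each line at, say, 10, 24 and 34 hours, then extract portions containing 30–50 µg of protein with internal standards.

For singly charged precursors, use labeled m/z = unlabeled m/z + 6.02 × the number of labeled hexoses. A LacCer ion at 862.6 thus gives 868.6 and 874.6. You need both forms for LacCer and GM3, those plus M+18 for Gb3, and just M+6 for hexosylceramide. Expect upward of two thirds of labeled LacCer and GM3 at M+12 despite all that glucose, because UDP-galactose epimerizes to UDP-glucose. Spend little dwell time on labeled amino sugars.

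Once you've seen that M+12 predominates and the signal grows over time, combine labeled LacCer with its products, GM3 and Gb3, and compare siblings with donors at each harvest. This gives relative incorporation, as absolute flux requires precursor enrichment. A ³H-sphingosine pulse of one to two hours can back up an apparent defect.

The recipe isn't a proven optimum, and the size of the glucose effect is undocumented. If you need physiological glucose, first label for 24 hours at 0, 5 and 25 mM with the same tracer concentration. Look at labeled amount per milligram of protein as well as percent labeled, and don't pre-dilute the lower-glucose extracts, which are likely to be your weakest.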